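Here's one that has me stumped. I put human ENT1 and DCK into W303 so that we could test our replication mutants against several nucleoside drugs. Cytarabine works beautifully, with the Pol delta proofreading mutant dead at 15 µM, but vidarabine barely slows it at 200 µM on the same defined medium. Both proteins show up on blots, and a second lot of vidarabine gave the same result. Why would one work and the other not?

My best bet is that vidarabine isn't being phosphorylated efficiently, and I'd add human adenosine kinase (ADK). Cytarabine is a good DCK substrate, whereas vidarabine is a much poorer one, and yeast's own adenosine kinase, Ado1, doesn't give useful sensitivity. Your cytarabine result shows that DCK works, and ENT1 carries purine nucleosides well, so uptake is less suspect.

I'd consider these causes, in order:

1. Too little araATP is made to compete with dATP. Integrate ADK under the TEF1 promoter, confirm it by blot, and titrate from 10 to 20 µM vidarabine beside your current strain. Omit thiamine and adenine, which may interfere with uptake (repair W303's ade2 first). ADK plus DCK sensitises W303 to both drugs, though ADK's share is inferred from substrate preferences. Stronger DCK expression is a fallback.

2. The dissolved dose is lower than you think. Vidarabine is poorly soluble in water, which would affect both lots. Make a fresh DMSO stock, dilute it into warm medium, check for crystals under the microscope, and titrate towards 1 mM with matched solvent controls.

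3. The drug is being degraded. Deamination is its main weakness in mammalian cells, but yeast Aah1 is an adenine deaminase, so I wouldn't add pentostatin or delete genes without evidence of breakdown.

4. AraATP forms, but your mutant tolerates it. This is unlikely, as Pol delta proofreading protects against both drugs. Include a rad52 strain carrying ENT1 and DCK, since strong inhibition there would show that active drug is being made.

While you build the ADK strain, run a liquid dose response comparing vidarabine with clofarabine, a much better purine substrate for DCK. Use twofold dilutions from about 200 µM clofarabine, with cytarabine as the positive control and a strain lacking DCK as the negative. DCK-dependent inhibition by clofarabine would point to a problem specific to vidarabine.

If ADK doesn't help, measure metabolites by LC-MS after two to four hours of treatment. Intracellular vidarabine with little araATP indicates poor activation, ara-hypoxanthine indicates deamination, and abundant araATP indicates tolerance.

If you simply need a purine analogue for the panel, I'd try clofarabine or fludarabine before more engineering, bearing in mind that both also inhibit ribonucleotide reductase. Buy fludarabine as the free nucleoside, because ENT1 won't transport the clinical phosphate form.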